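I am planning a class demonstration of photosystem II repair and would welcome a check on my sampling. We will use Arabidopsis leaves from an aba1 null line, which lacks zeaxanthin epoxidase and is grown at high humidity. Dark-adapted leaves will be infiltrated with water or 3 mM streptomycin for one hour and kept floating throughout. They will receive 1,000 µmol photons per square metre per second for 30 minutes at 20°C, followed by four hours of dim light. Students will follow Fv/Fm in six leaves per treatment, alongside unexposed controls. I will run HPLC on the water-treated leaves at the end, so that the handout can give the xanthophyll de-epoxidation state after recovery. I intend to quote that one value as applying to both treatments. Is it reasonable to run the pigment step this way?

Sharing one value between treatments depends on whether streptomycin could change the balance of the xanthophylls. In wild-type leaves it could. A small amount of experimental evidence on this treatment, more than any prediction from its target, suggests that it can slow the reconversion of zeaxanthin, even after a light dose mild enough to leave the two Fv/Fm curves similar. The cause is uncertain, but the effect requires a working epoxidase to be slowed.

Your line has none. Without zeaxanthin epoxidase, the leaves make essentially no antheraxanthin or violaxanthin, so the de-epoxidase has nothing to work on in bright light and nothing converts zeaxanthin back during recovery. A leaky allele would leave room for a difference, but yours is a null. The de-epoxidation state should therefore be close to 100% throughout, with or without the drug.

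Could one set of leaves lose more pigment? Perhaps, but a smaller pool made entirely of zeaxanthin gives the same proportion. Wilting is the other hazard in a line short of abscisic acid, and humid growth and continuous floating take care of that. Run HPLC on the water-treated leaves as planned and quote that value for both treatments, since a second set would only repeat the number.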